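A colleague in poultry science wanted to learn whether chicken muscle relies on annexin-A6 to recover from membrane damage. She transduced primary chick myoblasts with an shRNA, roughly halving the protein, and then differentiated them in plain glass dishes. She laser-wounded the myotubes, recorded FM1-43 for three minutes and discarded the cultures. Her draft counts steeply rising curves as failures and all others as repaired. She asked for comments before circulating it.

The weak step is calling all the other curves repaired. A partial knockdown can make around half the traces ambiguous, and cells with slow rises or high plateaus may die after filming stops. They cannot all be assumed to have failed, either. She should label them undetermined, using boundaries set from controls with and without calcium.

The question needs a repeat on gridded dishes. She should photograph and number each target, note its square, and return one hour after wounding to mark it attached or missing. Dividing missing targets by all wounded targets gives the loss fraction to compare with scrambled controls.

She should also inspect fusion, because myoblasts short of annexin may never form myotubes. If fusion is poor, she should deliver the shRNA about eight hours after differentiation begins.

This approach has a mixed record across laboratories and may not transfer to chick cells. She can check it by tracking unwounded neighbors and applying a viability stain. If knockdown alone loosens cells, or dead ones remain stuck, attachment is an unsuitable endpoint.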